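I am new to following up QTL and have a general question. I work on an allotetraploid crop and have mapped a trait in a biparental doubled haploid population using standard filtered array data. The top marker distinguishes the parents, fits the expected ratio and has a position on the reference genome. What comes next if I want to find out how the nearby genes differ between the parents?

Start by finding out whether those genes exist in both. A probe whose target is missing can apparently read the other subgenome and mimic an ordinary allele, though nobody should assume this is common.

View your unfiltered calls in chromosome order. Do adjacent markers drop out in one parent and the same half of the population? Filtering hides that signature of loss. Also sequence a PCR product that captures both homoeologues. If one parent shows just one subgenome's bases at distinguishing sites, investigate loss. With normal neighbours and double peaks, compare alleles as usual.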